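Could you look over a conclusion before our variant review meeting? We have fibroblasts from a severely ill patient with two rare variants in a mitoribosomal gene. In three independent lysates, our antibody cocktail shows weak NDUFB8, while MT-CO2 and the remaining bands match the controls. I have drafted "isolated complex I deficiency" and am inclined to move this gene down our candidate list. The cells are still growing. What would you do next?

Keep the gene where it is, and change complex IV to "undetermined". Although mitoribosomes make MT-CO2, its band can stay normal in fibroblasts that are deficient in complex IV, even in severe disease. Your patient could have a combined deficiency.

Your priority is to measure respiratory chain enzyme activities and blot nuclear-encoded COX4. Use a second membrane, since COX4 runs beside NDUFB8 at about 17 kDa, and normalize to total protein.

Activity below your reference range means complex IV is deficient. COX4 reproducibly below the control range means its abundance is reduced. Describe it as spared in these cells only if activity and several subunits are normal. If you can get proteomics, look for shifts across whole complexes, including mild complex III loss.

Then give patient and control cells either wild-type cDNA or a control vector, and compare patient/control ratios within each vector. Improvement with the cDNA alone ties a deficit to your gene.

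This pattern is known from very few patients, and COX4 may not always be more sensitive, so get the activities whatever the new blot shows.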